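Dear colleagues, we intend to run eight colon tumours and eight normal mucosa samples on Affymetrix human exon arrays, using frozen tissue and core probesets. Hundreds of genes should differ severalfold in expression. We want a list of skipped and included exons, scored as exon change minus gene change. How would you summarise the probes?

Reply: Your score corrects one estimate with another, which works only if both respond equally to whatever should cancel. Otherwise the reference writes its own behaviour into the answer. On Western blots, prolonged treatment with some AKT inhibitors can lower total AKT, inflating the phosphorylated fraction calculated from it.

Your reference is the gene estimate. If it overshoots, exons will look skipped in up-regulated genes and included in down-regulated ones, filling your list with expression changes.

The tempting pairing of IterPLIER for genes and PLIER for exons does just that. Use RMA for both: run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) and then core meta-probesets (`-m`). Subtract the log2 outputs per sample and test between groups. Before choosing candidates, confirm that the splicing index has a near-zero correlation with gene fold change.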